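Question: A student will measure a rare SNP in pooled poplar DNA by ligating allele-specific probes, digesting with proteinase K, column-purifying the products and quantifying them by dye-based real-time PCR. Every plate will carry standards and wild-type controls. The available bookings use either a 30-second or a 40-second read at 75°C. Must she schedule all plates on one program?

Model answer: Run-to-run drift is the familiar objection, but the standards on each plate take care of it.

The unequal reads are more interesting, because a measuring period can double as reaction time for any enzyme present. In real-time ligase chain reaction, ligase probably joins probes falsely during this hold, even above their melting temperatures. Wild-type background rises, and ten additional seconds can cost about threefold in sensitivity.

That requires active ligase in the well during the read. Hers will have been digested and washed away beforehand, so the numbers of true and false ligation products are fixed before the plate enters the cycler. The polymerase copies those products but cannot ligate more.

She can therefore take whichever bookings are convenient, leave both programs as they are, and analyse each plate against its own standards as usual.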